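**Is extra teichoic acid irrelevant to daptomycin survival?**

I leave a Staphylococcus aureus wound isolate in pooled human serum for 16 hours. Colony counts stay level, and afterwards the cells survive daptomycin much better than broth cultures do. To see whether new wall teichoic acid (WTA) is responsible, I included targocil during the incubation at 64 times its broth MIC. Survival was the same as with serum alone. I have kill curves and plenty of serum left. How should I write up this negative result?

**Best answer**

The usual approach is to give a large multiple of the MIC and assume that WTA stayed at baseline, but that assumption can fail badly in serum. Even 128 µg/ml targocil can leave D-alanylated WTA above broth levels. Your cells do not multiply, so growth inhibition cannot tell you whether the drug worked. At present, your result says little about WTA.

Inhibiting the first enzyme, TarO, can prevent the rise that persists when export is targeted. Nobody knows why, and the evidence comes from one strain background, so check it in your isolate.

1. Using one serum batch, set up serum alone, serum with 64 µg/ml tarocin A1, and serum with 128 µg/ml tunicamycin. Keep the drugs present for all 16 hours. Include exponential broth cells as the baseline, and retain targocil for comparison.
2. Plate each group to make sure that the doses are sublethal.
3. Extract WTA from equal numbers of cells. Measure polymer by native PAGE with alcian blue, and measure D-alanine enzymatically in those extracts. Expect serum alone to roughly double the first and triple the second.
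4. Work out (inhibitor − broth)/(serum − broth) for both readouts. This is the deciding step. Zero means that the rise was prevented, and one means that it was untouched. Adjust the dose or switch drugs until you are near zero.
5. Challenge all groups with daptomycin in serum, including the broth cells, to match protein binding.

Look for agreement between the two TarO inhibitors, since tunicamycin can also inhibit peptidoglycan synthesis. Measure peptidoglycan too, by dry weight or fluorescent D-amino acid labeling, because its accumulation contributes substantially to this tolerance.

If survival stays high after a confirmed block, you can write that the increase in WTA is dispensable. You will not have tested the WTA that the cells already carried.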